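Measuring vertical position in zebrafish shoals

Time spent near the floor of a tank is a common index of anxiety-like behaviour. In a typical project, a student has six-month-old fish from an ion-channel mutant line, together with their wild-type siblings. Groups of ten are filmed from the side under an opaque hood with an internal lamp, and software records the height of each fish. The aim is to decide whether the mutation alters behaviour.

The heights recorded reflect how fish react to what surrounds them. Under a hood, pronounced mutant bottom-dwelling can vanish, and other mutants may begin surface-dwelling. Wild types can be indifferent to the change and therefore validate neither arrangement.

Always test each line both hooded and uncovered in the centre of the room, holding tank and water depth constant. For each depth third, calculate D = mutant mean − wild-type mean across shoals, then test D(exposed) − D(enclosed). Evidence for this effect comes from one laboratory, so check whether covering home tanks changes depth in your stocks.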